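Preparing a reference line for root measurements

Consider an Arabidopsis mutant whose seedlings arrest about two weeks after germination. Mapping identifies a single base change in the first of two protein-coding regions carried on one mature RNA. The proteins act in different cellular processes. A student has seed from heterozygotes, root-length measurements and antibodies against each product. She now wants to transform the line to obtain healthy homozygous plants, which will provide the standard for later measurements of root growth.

Proteins translated from one RNA both depend on its stability and translation, even if they never work together. A mutation in one coding region can therefore lower both. Replacing only the mutated gene may yield surviving plants that still grow poorly, making later growth defects look smaller.

The student should transform with both coding regions intact in their native arrangement, preferably using a promoter already known to rescue. Constructs that omit or inactivate the partner are for separating the proteins' roles.

Before seedlings arrest, she should immunoblot replicate wild-type, mutant and rescued samples. Relative partner abundance is (partner / loading control) divided by the wild-type value of that ratio. Depletion that persists with one gene but disappears with both implicates both products. This check matters because the precedent is a single fly allele, and her allele may spare the partner.

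She should then score all seedlings, including stunted ones, for signs of partner loss and compare roots with the parental accession. Wild-type plants with zero, one and two copies, matched for insertion site, test for excess dosage.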